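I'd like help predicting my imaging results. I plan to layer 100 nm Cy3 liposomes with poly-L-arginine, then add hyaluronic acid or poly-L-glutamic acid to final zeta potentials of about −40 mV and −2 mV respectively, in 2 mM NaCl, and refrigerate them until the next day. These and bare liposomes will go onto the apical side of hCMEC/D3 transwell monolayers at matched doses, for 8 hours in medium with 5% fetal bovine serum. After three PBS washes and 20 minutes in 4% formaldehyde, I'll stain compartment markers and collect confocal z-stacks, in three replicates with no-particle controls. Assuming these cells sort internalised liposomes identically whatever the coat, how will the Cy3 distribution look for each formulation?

If these images ended up suggesting that the coat changes trafficking, the step I would go back to is the night in the fridge. Your no-particle controls reveal autofluorescence and bleed-through, and matched doses equalise the material added, but neither shows whether it is still in the form of 100 nm particles.

Layered liposomes stay apart mainly through charge repulsion. At −40 mV in 2 mM NaCl, the hyaluronic acid particles should be well protected. At −2 mV, the poly-L-glutamic acid has only just neutralised the arginine layer, rather than forming a complete, overcharged coat. There is almost no repulsion, and positive patches on one particle can bind negative patches on another. Aggregation can begin within minutes, so it is likely after a night, and serum added afterwards is unlikely to reverse it.

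Clumps would have to approach a micron to change the images substantially, which is quite plausible here. They would settle onto the monolayer over eight hours, raising the delivered dose, and many would be too large for ordinary endocytosis. Three PBS washes would not reliably remove them, and in cells this thin, surface clumps can look intracellular even in a z-stack.

I therefore expect the hyaluronic acid liposomes, and the bare ones if they are reasonably charged, to give fine intracellular puncta, often perinuclear and overlapping late endosomal and lysosomal markers, though their brightness may differ. The poly-L-glutamic acid formulation will probably give large, bright, irregular patches on the apical surface, with some ordinary puncta and a lower fraction of Cy3 colocalising with your markers. That difference would reflect aggregation despite identical sorting. Add the liposomes to excess poly-L-glutamic acid so that they reach about −30 mV or beyond, remove the free polymer, and check size by light scattering after storage and in medium. All three patterns should then look alike.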